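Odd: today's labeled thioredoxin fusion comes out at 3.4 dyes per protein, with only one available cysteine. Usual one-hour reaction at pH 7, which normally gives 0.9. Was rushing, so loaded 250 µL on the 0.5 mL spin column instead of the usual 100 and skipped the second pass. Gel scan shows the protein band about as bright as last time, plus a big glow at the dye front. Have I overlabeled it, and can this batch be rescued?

You almost certainly haven't overlabeled it, and the batch should be fine after another cleanup. The glow at the dye front is free dye, which absorbance counts as though it were attached. A 250 µL load is about twice what a 0.5 mL spin column can handle, so dye came through with the protein. With a similar amount loaded, a band as bright as last time suggests you have your usual 0.9 or so.

Here is how I would rescue it:

- If you haven't quenched the reaction, add DTT to about 5 mM for ten minutes, since leftover maleimide can slowly react with lysines. Keep the sample cold and dark afterward.
- Split it across fresh, equilibrated columns at no more than 100 µL each, then do the second pass on fresh ones too. A 2 mL spin column will take the whole sample if you have one.
- Measure the spectrum again, correcting A280 for the dye's absorbance, and run a gel beside the last good batch. Stop the gel before the front runs off so you can see any remaining dye.

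You are done when the ratio is near 0.9 and the glow at the front is essentially gone. Expect to lose a little protein with each pass, and use the new concentration, because all that dye makes the earlier A280 estimate unreliable.

If the ratio stays high and the front still glows, the dye is probably sticking noncovalently, as hydrophobic ones can. Use a longer gel filtration column or dye removal resin. If the fusion has a His tag, you can also bind it to nickel resin, wash until the washes are colorless, and elute, provided you remove the DTT first.

Only if the ratio stays well above one with a clean dye front would I suspect extra attachment, which an intact mass would settle. For the next rushed day, two columns run side by side take no longer than one overloaded column.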